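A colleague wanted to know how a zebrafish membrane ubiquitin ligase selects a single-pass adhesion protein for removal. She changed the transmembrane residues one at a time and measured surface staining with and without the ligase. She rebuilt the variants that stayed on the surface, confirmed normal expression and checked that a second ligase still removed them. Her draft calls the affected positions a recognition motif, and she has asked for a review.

The controls show that the resistance is real, but they leave its cause open. A new side chain, even a conservative one, can obstruct downregulation in a helix whose original side chains were never needed. Such a mutant could pass every check she ran.

She should replace the entire hydrophobic segment with the same number of valines, retaining the boundary anchors, juxtamembrane regions and cytoplasmic lysines. After confirming comparable surface expression, she should calculate susceptibility as 1 − (log P − log B)/(log M − log B). Here P, M and B are geometric mean staining with ligase, without ligase and in cells lacking the protein. Wild type and a resistant tail truncation provide the benchmarks.

If the replacement remains susceptible, the replaced side chains are dispensable and her mutants probably interfere. Polyleucine can check any native valines. If it resists while the second ligase still acts, a sequence requirement is supported, although contact is unproven. For now, the draft should say only that certain substitutions are incompatible with downregulation.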